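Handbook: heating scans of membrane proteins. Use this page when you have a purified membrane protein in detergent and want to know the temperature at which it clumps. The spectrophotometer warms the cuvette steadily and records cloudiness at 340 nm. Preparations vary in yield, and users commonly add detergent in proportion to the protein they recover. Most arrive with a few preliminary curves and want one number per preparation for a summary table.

1. Record protein molarity, detergent molarity and their ratio. Proportional dosing does not make curves comparable. Raising both concentrations can delay aggregation, apparently because the added detergent outweighs the added protein, even when micelles already far outnumber proteins.
2. Vary protein about fivefold at constant detergent. This shows whether protein alone lowers the midpoint.
3. Vary both about eightfold at constant ratio. Never skip this series, because it can run opposite to the previous one.
4. Check folding and oligomers before heating, since equal ratios can conceal different starting states.
5. Scan against detergent-matched blanks at several rates from 0.5 to 5°C/min, because faster heating can raise the midpoint.
6. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with midpoint Tm and width w. Leave Tm blank if there is no transition.
7. Plot both series, then choose a low protein concentration with good folding, complete transitions and linear trends. Keep both concentrations and the rate identical throughout your table.

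These expectations rest on one β-barrel in one detergent, so let your own plots establish the direction.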